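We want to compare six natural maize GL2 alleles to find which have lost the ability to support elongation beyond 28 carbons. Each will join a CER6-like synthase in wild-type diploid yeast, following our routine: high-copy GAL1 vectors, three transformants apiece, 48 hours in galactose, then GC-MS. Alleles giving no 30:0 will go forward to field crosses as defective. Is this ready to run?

Your screen scores failure by the absence of a product, under conditions that haven't been shown to yield it. In any such screen, the protocol may impose a ceiling of its own, and then working and broken versions look alike.

That is a real prospect with 30:0 as the marker. After two days of galactose induction, even functional maize pairs can stop at 28:0, the yeast's natural limit, while roughly doubling the existing very long chain products. You might call all six alleles defective and spend a season crossing healthy ones.

The ability you want to score can appear or vanish with the expression regime, so revise the routine first. Maize pairs that fall short under GAL1 produce 30:0 when driven by the constitutive GPD promoter for 72 hours in selective glucose medium at 30°C. We don't know why, so take over promoter, sugar and timing together, and keep your diploid host. Begin with a known functional GL2, and require a 30:0 peak that is missing from empty vector and from either gene alone. Then run the six beside that reference. Treat any that stop at 28:0 as candidates, and retest them in a second diploid before committing field space.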